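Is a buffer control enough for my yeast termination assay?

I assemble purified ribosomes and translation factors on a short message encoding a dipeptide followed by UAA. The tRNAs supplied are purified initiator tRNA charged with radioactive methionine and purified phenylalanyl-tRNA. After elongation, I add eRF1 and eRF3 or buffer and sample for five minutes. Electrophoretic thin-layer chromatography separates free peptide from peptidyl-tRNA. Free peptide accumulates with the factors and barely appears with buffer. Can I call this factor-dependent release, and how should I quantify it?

Yes, the ordinary comparison is right for your setup.

Omission tests can mislead when a purified system translates an enzyme reporter for hours with a full tRNA pool. A mismatched aminoacyl-tRNA apparently decodes the unoccupied stop codon, and the lengthened enzyme can retain nearly full activity. Dependence then has to be sought as larger, RNase-resistant products on a gel. Reports on this disagree, so check product sizes yourself if you ever move to that format.

You supply just two tRNAs, and neither is a near match for UAA. There is no realistic route past the stop, and you measure release directly. Go ahead as follows.

1. Divide one preparation of complexes between release factors and their storage buffer. Keep GTP, magnesium and temperature identical.
2. Take a zero point and several later samples, with enough early ones to catch the rise. Quench in formic acid. Avoid alkali, which frees peptide from tRNA by itself.
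3. Separate the products, subtract plate background, and calculate the released fraction as free dipeptide divided by the sum of free and tRNA-bound dipeptide.
4. Plot both time courses on the same linear axes. The buffer curve measures background release, including spontaneous hydrolysis.
5. If the curve with factors has a single phase, fit F(t) = F0 + A × (1 − exp(−kt)), where F0 is the starting fraction, A is the amplitude and k is the observed rate constant. If the buffer curve hardly rises, give an upper limit for its rate.
6. Repeat with independently assembled complexes, and report the rates and endpoints with their variability.

Reproducible release well above the buffer curve supports exactly the conclusion you propose.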